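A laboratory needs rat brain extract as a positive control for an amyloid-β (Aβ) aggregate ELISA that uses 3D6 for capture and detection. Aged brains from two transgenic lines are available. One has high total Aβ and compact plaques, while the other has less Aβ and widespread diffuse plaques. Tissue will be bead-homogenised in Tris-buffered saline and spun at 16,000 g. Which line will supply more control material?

A hasty ranking by total Aβ could discard the better source, because it counts peptide that will be lost in the pellet.

**1. Why might the line with less Aβ give more signal?**

Compact cores mostly sediment at 16,000 g. Diffuse plaques probably break into fragments that stay in the supernatant, where the ELISA detects them. The diffuse line is therefore the first candidate, even if it has few small oligomers.

**2. Would that choice hold at 100,000 g?**

It might reverse, because the harder spin removes large fragments. Plaque compactness and spin force must be considered together.

**3. How should the laboratory decide?**

The evidence comes from limited mouse work, so the rats need a pilot. Split each 16,000 g supernatant, spin one part at 100,000 g, and assay both in dilution series. From the concentrations, calculate the sedimentable share, 1 − C100/C16. Choose the line with the greatest 16,000 g supernatant volume multiplied by the dilution factor reaching the target signal. If its share is high, mix while dispensing and avoid further clarification.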